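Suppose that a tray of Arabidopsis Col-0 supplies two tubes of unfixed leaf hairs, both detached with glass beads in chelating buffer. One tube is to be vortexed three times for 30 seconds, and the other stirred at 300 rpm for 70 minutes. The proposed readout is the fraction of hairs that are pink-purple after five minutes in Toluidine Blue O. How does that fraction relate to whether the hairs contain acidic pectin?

A hair scores positive only if it contains acidic pectin and has had time to colour. Therefore:

Pink-purple fraction = fraction containing pectin × share of those coloured so far.

In Col-0 at five minutes, the last term is high after vortexing but low after stirring, for reasons still unresolved. By an hour, both kinds are pink-purple. The early count therefore understates how many stirred hairs contain pectin.

To raise that term, mix 20 µL of each suspension with 20 µL of dye, and keep both dark for at least 60 minutes before counting.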